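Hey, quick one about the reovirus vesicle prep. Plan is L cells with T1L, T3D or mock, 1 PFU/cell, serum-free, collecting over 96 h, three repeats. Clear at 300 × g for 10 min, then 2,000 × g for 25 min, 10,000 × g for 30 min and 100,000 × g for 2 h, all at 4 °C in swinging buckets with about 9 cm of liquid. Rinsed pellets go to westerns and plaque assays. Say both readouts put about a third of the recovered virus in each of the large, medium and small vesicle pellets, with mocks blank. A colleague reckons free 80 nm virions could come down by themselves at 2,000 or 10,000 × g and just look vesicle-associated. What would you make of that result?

We can estimate how far a free virion travels in each spin. Reovirus sediments at roughly 700 S, or effectively about 450 S in cold, more viscous medium. That gives roughly 0.13 cm at 2,000 × g for 25 min and 0.8 cm at 10,000 × g for 30 min. From a well-mixed 9 cm column, you would pellet about 1 to 2% and 9% of the free virus, respectively. At 100,000 × g for 2 h, the distance is about 30 cm, so essentially everything remaining comes down.

That last pellet sets a limit on your colleague's explanation. Even if it is all free virus, the starting free pool was only about 37% of the recovered total. It would put around 0.5% of the total in the large pellet and 3% in the medium pellet, against the 33% you find in each. Rinsing also removes most of the carried-over supernatant.

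So free single virions can't account for your first two pellets. Most of that virus is travelling with something much bigger, consistent with large and medium vesicle association, though pelleting doesn't identify the carrier or show that virus is inside it. The final third could be free or on small vesicles, and a density gradient would be needed to separate those. I'd read the result as roughly two thirds of the recovered virus being associated with material in the large and medium vesicle fractions.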